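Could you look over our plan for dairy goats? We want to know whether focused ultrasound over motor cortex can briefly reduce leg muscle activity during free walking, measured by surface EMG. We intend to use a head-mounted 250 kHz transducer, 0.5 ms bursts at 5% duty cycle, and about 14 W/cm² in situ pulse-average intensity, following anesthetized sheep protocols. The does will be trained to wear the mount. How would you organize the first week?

Spend it finding an intensity that each doe accepts. In awake sheep, settings like yours make most ewes shake their heads or move suddenly, despite headgear training. Whether goats do the same is unproven, so use the sheep procedure as your starting point and check every animal.

First, measure transmission through goat skull at 250 kHz. The factor of 0.256 that converts free-water to in situ intensity belongs to sheep.

Next, give each doe roughly ten seconds of your pulsing while someone watches her. If she reacts, turn the intensity down and repeat until she remains calm. Ewes mostly end up around 5 W/cm² in situ, with a few far below, so make sure that your equipment works well at low output. Your goats may settle elsewhere.

Sheep retain an EMG reduction of about 5% in the opposite hind leg at tolerated doses. To see whether goats do, record both legs in 30-second segments, with on-target, off-target and no-ultrasound sessions in random order. Run those sessions at each doe's own tested intensity.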